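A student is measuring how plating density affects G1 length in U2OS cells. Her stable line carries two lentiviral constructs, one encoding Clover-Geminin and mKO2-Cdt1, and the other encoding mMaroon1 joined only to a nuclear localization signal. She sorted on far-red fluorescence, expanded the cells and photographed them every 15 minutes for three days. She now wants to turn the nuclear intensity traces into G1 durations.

Begin with what generates a trace. The Geminin reporter is destroyed late in mitosis and accumulates again from about the start of S. For a cell born at frame b whose Geminin starts rising at frame s, it follows that

G1 duration ≈ (s − b) × 0.25 hours.

This is the duration in the labeled cell, which equals the native duration plus any change caused by labeling and selection.

That extra term becomes a concern when the far-red marker is H1-Maroon1, as in FUCCI-4. Limited evidence indicates that stable expression of this linker histone fusion can impair U2OS proliferation, so it is best deleted before packaging. Her fluorophore carries only a localization signal. It supplies no extra histone, and sorting on it does not single out the Cdt1-bright cells that have often left the cycle.

She can therefore use the line as it stands. She should segment on far-red, subtract local background, find b and s for each daughter and apply the formula. She can then compare densities, treating cells still in G1 when their tracks end as censored.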